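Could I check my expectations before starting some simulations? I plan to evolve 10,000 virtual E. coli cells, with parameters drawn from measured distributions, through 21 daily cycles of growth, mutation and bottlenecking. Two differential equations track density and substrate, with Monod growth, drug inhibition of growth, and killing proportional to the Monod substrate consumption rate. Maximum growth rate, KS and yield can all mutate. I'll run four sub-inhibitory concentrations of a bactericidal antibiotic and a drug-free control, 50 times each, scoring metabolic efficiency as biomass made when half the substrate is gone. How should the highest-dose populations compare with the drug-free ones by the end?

I'll follow one virtual cell through a day. After transfer, it finds abundant substrate and grows near its drug-inhibited maximum, while facing a risk of death proportional to how fast it feeds. As substrate runs out, feeding, growth and killing stop together. It then waits unharmed for the bottleneck, so its success is settled during feeding.

Its consumption rate is its Monod growth rate divided by its yield. A mutant with higher yield therefore grows just as fast while consuming less and dying less often. Without drug, that mutant gains essentially nothing, because the substrate it saves is shared with every competitor. Faster growth pays in both settings, as does lower KS during the brief period of depletion, but only the drug directly rewards yield.

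I do wonder whether the killing equation builds in the result. It supplies the mechanism, and killing tied to growth rate alone would remove the advantage of yield. That limits what the simulation can prove about real bacteria, but it does not undermine the prediction for this model. If killing removes even a rough tenth of births, a 10% yield gain gives about a 1% advantage in net growth, which accumulates over 21 cycles.

I also ask what state the cell is in when scored. At half depletion it is still growing, and without drug the new biomass is simply yield times the substrate used, largely regardless of KS. With drug present, deaths are subtracted and could hide an evolved gain, so I would score all populations drug-free from the same inoculum.

I expect the highest-dose populations to finish more metabolically efficient than the controls, with higher yield and a generally increasing effect across doses. Control yield should change little on average, while maximum growth rate should rise in both. The size of the gap will depend on killing strength and the available variation in yield.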